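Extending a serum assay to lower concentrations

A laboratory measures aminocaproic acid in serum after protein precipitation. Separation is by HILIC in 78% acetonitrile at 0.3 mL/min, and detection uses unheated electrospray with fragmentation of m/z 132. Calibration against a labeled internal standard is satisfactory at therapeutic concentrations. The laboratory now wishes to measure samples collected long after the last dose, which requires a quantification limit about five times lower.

The first task is to establish how the signal is divided between ions. Under these conditions, an amine may appear chiefly as [M+ACN+H]⁺, here m/z 173. Faster LC flow and additional nebulizing gas can favor this adduct so strongly that m/z 132 vanishes, even as total signal grows. Optimizing the existing transition cannot reveal this.

Record full scans through the column, and tabulate both intensities while varying each flow. Then apply strong drying gas and a hot desolvation line. These measures may fail to restore the protonated molecule. If 173 remains dominant, adopt it as the precursor and select skeletal fragments, which are more selective than loss of acetonitrile. Calibrate on area ratios to the internal standard's adduct, with source settings held constant.

A severalfold improvement is plausible, but the evidence is confined to one related drug and one instrument model. Compare slopes, matrix factors and sample concentrations for both precursors, and retain whichever performs better in serum. At the new limit, require accuracy within ±20% and a CV no greater than 20%.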